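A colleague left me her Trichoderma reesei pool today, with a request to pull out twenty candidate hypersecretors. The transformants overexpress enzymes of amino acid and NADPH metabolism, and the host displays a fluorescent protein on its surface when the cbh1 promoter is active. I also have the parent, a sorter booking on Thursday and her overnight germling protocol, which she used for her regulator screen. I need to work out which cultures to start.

I should move that booking. Metabolic changes may pay off only once secretion is demanding, so an overnight sort could miss my best clones. The mechanism isn't settled, and I'll check for a tail beyond identically treated parent cells.

After a day in glucose, I'll give the cultures 72 hours in 2% microcrystalline cellulose. Mycelium would clog the nozzle, so I'll release protoplasts with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in sorbitol buffer. Enough fluorescence survives digestion. Since roughly a third regenerate, I'll sort sixty bright ones and test the survivors in flasks.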